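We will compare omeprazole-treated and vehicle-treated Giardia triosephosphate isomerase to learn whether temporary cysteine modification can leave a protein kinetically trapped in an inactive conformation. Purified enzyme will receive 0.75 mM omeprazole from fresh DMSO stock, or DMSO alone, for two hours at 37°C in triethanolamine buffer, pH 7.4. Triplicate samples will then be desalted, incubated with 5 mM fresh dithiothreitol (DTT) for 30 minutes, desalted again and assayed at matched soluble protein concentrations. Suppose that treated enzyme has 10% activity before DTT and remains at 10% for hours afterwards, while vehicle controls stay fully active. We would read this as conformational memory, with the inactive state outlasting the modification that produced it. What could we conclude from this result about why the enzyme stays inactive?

Let's see what the controls dispose of. The vehicle enzyme stays active, so DMSO, warm buffer, DTT and desalting aren't damaging by themselves. Matching soluble protein accounts for simple loss by precipitation, and two desalting steps should remove nearly all free drug. So omeprazole has done something lasting.

For that to be memory, though, the modification has to be gone. Activated omeprazole forms mixed disulfides with cysteine, and 5 mM DTT should readily cleave exposed ones. But the attached group is also bulky and fairly hydrophobic. It could lodge in a pocket or rearrange the protein around itself, shielding its own bond, and you're reducing without a denaturant. The vehicle control can't test that, because it has no adduct to remove.

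And is that disulfide the only thing omeprazole makes? Activation is slow at pH 7.4, but 0.75 mM for two warm hours allows reactive breakdown products to form, with a risk of adducts that DTT cannot cleave. A mixed disulfide can also exchange with another cysteine, leaving a buried protein disulfide after the drug departs.

Would the activity distinguish these from a trapped conformation? Staying at exactly 10% is what you'd see if DTT removed the drug and the protein never relaxed, but it's also just what you'd see if DTT removed nothing that mattered. The latter needs fewer assumptions.

I'd conclude only that the inactivation is not reversed by this DTT treatment, with its cause unresolved. Before claiming memory, compare the final treated and vehicle samples by intact mass spectrometry for retained adducts, and by non-reducing peptide mapping, with free thiols blocked, for new disulfides. Conformational trapping becomes a supported reading only if the inactive enzyme proves chemically restored.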